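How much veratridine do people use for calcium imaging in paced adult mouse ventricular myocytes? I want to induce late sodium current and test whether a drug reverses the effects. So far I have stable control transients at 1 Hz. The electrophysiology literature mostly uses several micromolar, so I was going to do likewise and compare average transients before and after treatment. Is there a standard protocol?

Try roughly 20 nmol/L. It sounds too low to work, but you should expect extra transients between beats after a few minutes.

Whole-cell recordings control both voltage and internal sodium. In your cells, even a small persistent current lengthens depolarization and leaves sodium behind on every cycle, and the exchanger then favors calcium gain. Copying the electrophysiology dose can overshoot a hundredfold or more, and your drug cannot rescue an irreversibly hypercontracted cell.

This number comes from limited work in male mouse cells, so check it at your own temperature and bath calcium. Nudge it upward if the rhythm stays regular, and back off if cells start balling up. Settle on a level that keeps events going without killing cells.

Also, skip the averaging, which can conceal the response. Acquire at 20 Hz or faster, save stimulus times, and count off-stimulus peaks over the closing 50 seconds of each treatment, superfusing each for over two minutes. Run control, veratridine, veratridine with drug, and veratridine again in the same cell. An effective drug should lower the count, which should climb again after removal.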